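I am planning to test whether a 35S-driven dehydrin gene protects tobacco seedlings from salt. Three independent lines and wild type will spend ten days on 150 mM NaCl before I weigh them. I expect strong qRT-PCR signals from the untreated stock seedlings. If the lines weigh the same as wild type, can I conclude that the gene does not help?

You would first need to know that the transcript lasts through treatment. In Arabidopsis, salt can sharply lower a 35S transgene's transcript, likely masking protection, which is reason to check tobacco.

Sample salted and untreated seedlings during those ten days, with three biological replicates per line. Using salt-stable references, calculate ΔCt = Ct(transgene) − mean Ct(references), then retention = 2^−(salted ΔCt − untreated ΔCt). If retention falls across lines beyond replicate variation, unchanged weight is inconclusive. Conclude that the gene does not help only if its transcript persists.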